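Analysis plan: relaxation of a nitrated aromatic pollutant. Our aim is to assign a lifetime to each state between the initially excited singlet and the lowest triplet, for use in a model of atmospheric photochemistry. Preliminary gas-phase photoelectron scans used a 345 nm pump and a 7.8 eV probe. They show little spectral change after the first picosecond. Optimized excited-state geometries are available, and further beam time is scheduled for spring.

An unchanging spectrum will not be taken as proof that relaxation has finished. A long-lived intermediate can be silent if its hole corresponds to a cation state beyond our probe.

The primary analysis will therefore test detectability. We will calculate singlet and triplet configurations separately, flagging triplets with no low-lying singlet analogue. Deleting each state's excited electron will identify its cation state. At the excited state's geometry, we will subtract the gap between the two from 7.8 eV. Negative or marginal answers will commit the spring run to extreme-ultraviolet probing at high binding energies.

Beforehand, we will record broadband transient absorption in cyclohexane, pumping at 345 nm, with magic-angle polarization, solvent subtraction and chirp correction. Both experiments will sample the few-picosecond range densely. Separate bands will be fitted with sequential kinetics convolved with the instrument response.

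An accumulating intermediate would contradict decay too fast to observe. Because cooling can imitate transfer, we will try another solvent and seek gas-phase confirmation. Solution lifetimes will stay out of the atmospheric model. If all channels prove comfortably open, we will consider rapid decay or overlap.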